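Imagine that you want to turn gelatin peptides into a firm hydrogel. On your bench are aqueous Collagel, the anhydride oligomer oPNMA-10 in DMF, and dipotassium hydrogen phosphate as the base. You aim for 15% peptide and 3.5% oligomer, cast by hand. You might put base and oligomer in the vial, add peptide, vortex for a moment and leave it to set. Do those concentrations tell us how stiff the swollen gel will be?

They don't, because with this base the same ingredients can give different gels. Adding the peptide last seems sensible, since nothing can cross-link until it arrives. Yet that brief, direct mixing gives a weaker gel than you get by introducing the phosphate to the peptide first.

Watch the tube when concentrated phosphate meets peptide solution. A white precipitate appears, and with thorough mixing it goes away. Perhaps the weak gels come from cross-linking that begins while the precipitate is still there, although that link has yet to be demonstrated.

You could easily miss all this if you learned the chemistry with the organic base NMPO, where either order works. Phosphate can give you comparable stiffness, provided that you premix.

So write this down. Take 160 microlitres of 37.5% peptide and add 40 microlitres of 0.87 molar K₂HPO₄. Mix thoroughly for at least thirty seconds, and do not move on until it is clear. Then add 200 microlitres of 7% oligomer, shake for five seconds and let it set.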